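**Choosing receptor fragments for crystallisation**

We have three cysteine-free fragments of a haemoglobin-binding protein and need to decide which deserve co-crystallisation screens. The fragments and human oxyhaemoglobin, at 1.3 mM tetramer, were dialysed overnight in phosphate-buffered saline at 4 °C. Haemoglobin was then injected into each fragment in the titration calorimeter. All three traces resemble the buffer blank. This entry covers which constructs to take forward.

Most people would design longer fragments, but these negatives are inconclusive. Millimolar oxyhaemoglobin dialysed overnight without reductant can lose binding, probably through oxidation, even when cold.

1. Prepare fresh proteins, because damage may be irreversible.
2. Dialyse both partners in saline buffer containing fresh 1 mM β-mercaptoethanol (70 μL per litre) for protection.
3. Titrate again, subtracting a haemoglobin-into-dialysate run to remove dilution heat.
4. Test a known binder against old and protected haemoglobin, because evidence for this precaution is limited.
5. Choose fragments from the repeat, so that good constructs survive.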